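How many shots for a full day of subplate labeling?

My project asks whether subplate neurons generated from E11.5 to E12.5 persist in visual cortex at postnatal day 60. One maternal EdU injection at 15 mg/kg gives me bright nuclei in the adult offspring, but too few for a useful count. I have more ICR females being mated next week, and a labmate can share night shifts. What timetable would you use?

Best answer: Most people would first try injecting every four hours to catch every S phase. At your stage, that can lose nearly all the pups to stillbirth or abandonment, even though it is workable a day earlier. You need adults, so let survival set the spacing. Give four 15 mg/kg intraperitoneal injections, six hours apart, and expect roughly five times your single-pulse labeling, which you can check at birth. Survival on this schedule is not well measured, so follow pilot litters through nursing and inject less often if losses are heavy.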